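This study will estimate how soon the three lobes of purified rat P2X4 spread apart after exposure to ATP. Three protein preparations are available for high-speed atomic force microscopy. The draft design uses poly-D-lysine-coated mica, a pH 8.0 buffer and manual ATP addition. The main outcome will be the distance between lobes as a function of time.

Timing will not be estimated from the draft design. Under those conditions this channel can require minutes and high ATP doses for a change it otherwise makes in seconds, and curve fitting cannot repair that.

The primary recordings will use uncoated mica, treated at room temperature for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0. Adsorption and imaging will take place in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, without calcium. After a baseline in 200 µM caged ATP, UV uncaging during scanning will define time zero. A UV-only control will be analysed identically.

Because many particles will move, we will acquire two frames per second and average ten similarly oriented particles per time point. Visible lobes will not be an inclusion criterion, and we will check single particles and unsymmetrized averages, since selection and imposed symmetry can inflate the change.

We will not credit the faster response to the surface alone, because pH and delivery also differ. We will report lobe timing from the uncoated preparation, with all three conditions stated.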